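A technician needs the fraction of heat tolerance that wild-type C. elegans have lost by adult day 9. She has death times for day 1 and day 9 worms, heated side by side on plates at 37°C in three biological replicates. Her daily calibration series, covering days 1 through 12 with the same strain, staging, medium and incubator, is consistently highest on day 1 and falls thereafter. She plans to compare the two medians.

Let M(a) be median survival under stress at adult age a. Each value reflects the balance between exposure and defenses at that age. If resistance is greatest at age p, the fraction lost by day 9 is

L = 1 − M(9)/M(p).

A comparison of two ages instead gives

E = 1 − M(9)/M(1).

Subtracting yields

L − E = M(9) × [1/M(1) − 1/M(p)].

Thus E understates the loss whenever resistance rises after day 1. This can happen on acute juglone, where day 3 may be best and day 1 worse than day 12, or in liquid at 42°C, where gains can continue to about day 6. Early trends differ among laboratories, so anyone using E should check several ages under their own conditions.

Her calibration already supplies that check and places p at 1. The bracket is zero, so E equals L. She should proceed as planned, calculate 1 − M(9)/M(1) within each replicate, and report the mean and its uncertainty as the loss of tolerance to 37°C on plates.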